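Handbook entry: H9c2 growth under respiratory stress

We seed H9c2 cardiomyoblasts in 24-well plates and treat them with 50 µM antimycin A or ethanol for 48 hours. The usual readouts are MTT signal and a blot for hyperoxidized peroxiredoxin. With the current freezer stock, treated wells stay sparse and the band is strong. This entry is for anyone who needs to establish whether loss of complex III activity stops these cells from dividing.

1. Get about three antimycin lots from at least two suppliers, record their numbers and keep some current stock. This matters most. Antimycin is a fermentation mixture, and at 50 µM one lot can arrest H9c2 cells while others barely slow them. Repeats from one vial preserve its quirks, even at saturation.
2. Run every lot and vehicle together in each experiment, over several doses. Measure oxygen consumption to confirm sustained inhibition.
3. Use one serum batch, then confirm in another, because serum can alter sensitivity.
4. Count nuclei and calculate doublings as log2(final/initial), since enlarged cells can mislead MTT. Add EdU for DNA synthesis and Annexin V/7-AAD for death.
5. Blot ATF4, CHOP and HO-1 for all lots together. Excess induction is a warning, though it has no validated cutoff. Hyperoxidation can look alike whether or not cells arrest.
6. Report each lot against vehicle separately, because averaging hides disagreement. Credit complex III only if lots agree at respiration-blocking doses, ideally with myxothiazol confirming. Continued division under any fully inhibiting lot means inhibition alone is insufficient here.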